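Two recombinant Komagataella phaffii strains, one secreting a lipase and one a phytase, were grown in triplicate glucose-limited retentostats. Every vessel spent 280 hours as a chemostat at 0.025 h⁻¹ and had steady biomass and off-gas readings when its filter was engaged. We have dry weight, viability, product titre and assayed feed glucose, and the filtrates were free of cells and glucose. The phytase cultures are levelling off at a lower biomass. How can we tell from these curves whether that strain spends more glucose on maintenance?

Glucose enters at D × CS, the perfusion rate times the feed concentration. Only viable biomass Xv consumes it, so specific uptake is qS = D × CS/Xv. The filter retains living and dead cells, so total biomass Xt records all growth, and μ = (dXt/dt)/Xv.

Uptake pays for growth, production and maintenance, which gives

mS = qS − μ/YXS − qP/YPS,

where qP is production per viable biomass, and YXS and YPS are the maximum biomass and product yields.

A difference in mS can reflect culture history when some vessels have spent longer in the preceding slow chemostat, because extra days there can raise maintenance after the switch. Here every vessel received 0.025 × 280 = 7 volume changes and switched at steady state. That phase was both limited and matched, so its length cannot explain the gap.

Fit mS for each vessel and compare the two sets of three directly. If the phytase strain's values are higher by more than replicate scatter explains, report higher maintenance for that strain under these conditions.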